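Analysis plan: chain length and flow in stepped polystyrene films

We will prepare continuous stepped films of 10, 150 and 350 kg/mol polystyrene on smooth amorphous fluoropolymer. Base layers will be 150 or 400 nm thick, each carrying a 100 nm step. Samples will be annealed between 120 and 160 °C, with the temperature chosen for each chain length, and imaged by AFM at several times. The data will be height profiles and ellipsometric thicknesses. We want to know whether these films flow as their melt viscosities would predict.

We will allow for a slip length b of about 300–350 nm in both long-chain polymers. Slow levelling suppresses slip relative to dewetting, but what remains can exceed the film thickness. Assuming zero or tens of nanometres would make the thin, long-chain films appear severalfold less viscous than they are.

1. We will predict b from N, the molar mass divided by 104 g/mol, using b_ideal = aN[1 + (N/Ne)²], b* = aNe/n and 1/b = 1/b_ideal + 1/b*. The constants are monomer size a = 0.3 nm, entanglement length Ne = 517 and n = 0.45 adsorbed chains per chain cross-section. We will not substitute a textbook Ne, because n depends on this value. The predictions are about 30, 315 and 340 nm. The last two lie near the plateau, whose scale is set by aNe.

2. We will divide no-slip annealing times by F ≈ 1 + 3b/h₀, where h₀ is the base thickness plus half the step. For long chains, F is about six in the thinner films and three in the thicker ones.

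3. We will anneal an identical film on bare silicon beside each sample and fit it with b = 0 to obtain v, the surface tension divided by viscosity. Without this reference, even an excellent fit cannot reliably distinguish slip from lower viscosity.

4. Holding v and the thicknesses fixed, we will fit only b by numerically solving ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³].

5. We will check that profiles collapse against x/t^(1/4) and that both thicknesses give the same b. The equation formally assumes b is much smaller than h, so we will allow for b being up to about 30% higher. If scaling fails after the initial transient, we will consider a strong-slip model.

6. We will confirm that the pressure gradient times the fourth power of the radius of gyration stays well below kT, since the plateau is expected to fail in faster flows.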